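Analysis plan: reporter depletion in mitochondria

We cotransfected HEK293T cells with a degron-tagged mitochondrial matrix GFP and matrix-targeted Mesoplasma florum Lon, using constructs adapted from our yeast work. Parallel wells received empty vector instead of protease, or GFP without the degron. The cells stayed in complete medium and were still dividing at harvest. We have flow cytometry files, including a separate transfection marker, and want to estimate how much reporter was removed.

In ade2 yeast, harvesting well-fed, dividing cells can hide this protease's activity, because degradation appears only once adenine runs low. Our cells are human, and partial reporter loss occurs in them without adenine withdrawal. We will therefore analyze the samples as collected.

We will gate on single, live, marker-positive cells and subtract autofluorescence. For each transfection, fractional loss will be 1 − (median GFP with protease / median GFP with empty vector). We will report the mean and spread across independent transfections, using the degron-free wells to check that any loss depends on the tag.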